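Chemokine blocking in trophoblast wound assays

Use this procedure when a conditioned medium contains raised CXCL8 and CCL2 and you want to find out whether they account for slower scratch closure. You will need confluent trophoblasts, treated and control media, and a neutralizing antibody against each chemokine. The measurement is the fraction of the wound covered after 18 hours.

1. Combine the antibodies at 0.5 µg/mL each. Twice this loses the rescue and slows controls for Swan-71 cells in Brucella-infected, decidualized T-HESC medium with R&D Systems antibodies.
2. In other systems, titrate them singly and together, because the best dose may differ.
3. Preincubate for 1 hour to allow binding, and leave them in.
4. Test each dose and matched isotype in both media to expose slowing by the reagents.
5. Score against antibody-free control medium, because a slowed control flatters the result. If a dose slows controls without rescuing, lower it.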